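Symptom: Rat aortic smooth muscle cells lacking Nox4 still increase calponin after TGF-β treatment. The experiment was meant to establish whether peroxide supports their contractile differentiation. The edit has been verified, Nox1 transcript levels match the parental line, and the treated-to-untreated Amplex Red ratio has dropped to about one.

Possible cause: Resting peroxide has increased, which a ratio cannot reveal. Nox1 may sustain it without extra expression, possibly because the shared subunit p22phox has risen.

Action: First compare unnormalised rates, as H₂O₂ per mg protein per hour, across treated and untreated cells of both genotypes. If the knockout stays high, blot for p22phox and other partner subunits, and apply Nox1 siRNA. Require both peroxide and calponin induction to drop before inferring compensation. Evidence comes from stellate cells and varies between laboratories, so verify it in muscle before interpreting the preserved response.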